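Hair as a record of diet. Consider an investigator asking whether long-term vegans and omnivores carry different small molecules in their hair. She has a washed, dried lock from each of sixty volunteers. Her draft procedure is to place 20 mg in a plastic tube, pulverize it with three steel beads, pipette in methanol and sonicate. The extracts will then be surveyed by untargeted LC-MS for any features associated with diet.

The telling detail is that methanol enters the tube the beads have just battered. Scratched plastic, even of premium quality, releases contaminants into organic solvent, and these can dampen the ionization of dietary compounds. Subtracting a blank leaves that loss uncorrected.

She should instead tip the dry powder alone into a fresh, tared tube, without scraping, then weigh it and extract it there. Expressing results as intensity per milligram transferred compensates for incomplete recovery. The gain is not well quantified, so she should measure it using milled blanks prepared with and without the tube change.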